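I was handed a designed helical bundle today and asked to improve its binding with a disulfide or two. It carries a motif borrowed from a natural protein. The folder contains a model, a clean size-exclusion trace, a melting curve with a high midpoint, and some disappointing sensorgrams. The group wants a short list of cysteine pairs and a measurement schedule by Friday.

A rushed list would cluster around the motif and label everything else "stability only," possibly misjudging the best candidate's affinity more than tenfold. I would be confusing being folded with being ready to bind. Roughly, observed KD equals intrinsic KD divided by the fraction correctly shaped. If that fraction were a few percent, these traces could look just as clean. Rigid helices could transmit a distant constraint right to the motif.

So I will search the entire model for interhelical sites with Cβ spacing around 3.5–4.5 Å and χ3 near ±90°, avoiding residues that bind or support the motif. My first pick joins the far ends of the entering and leaving helices, wholly within the scaffold. I will add a junction pair and a tether from the motif to the remaining helix, since there is too little precedent to bet on one.

Everything gets measured against the parent, broadly first, then in twofold steps around each KD. I will reject covalent dimers and let affinity and dissociation rate choose among the rest.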